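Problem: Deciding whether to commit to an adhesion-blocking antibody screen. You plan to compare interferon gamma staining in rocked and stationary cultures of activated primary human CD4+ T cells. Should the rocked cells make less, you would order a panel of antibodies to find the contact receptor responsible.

Risk: Less cytokine need not mean a missing contact signal. Rocked cells can carry less CD25 and ICAM-1 even with IL-2 supplied, and wider wells may contribute.

Action: Outcomes vary by lab, so test yours before ordering. Split each donor's cells into identical rocked and stationary plates, equally seeded and fed, and compare both markers' intensities across all live cells.

Decision: If the markers hold and cytokine still falls, proceed with the screen. If either moves, treat agitation and cell state as competing explanations, and don't order on this comparison alone.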